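A metabolic engineer would naturally expect two enzymes that each boost production when tethered to yeast fat droplets to do better still together. They can do worse than the better one alone, probably because they contend for the same surface. Wherever capacity is fixed, a newcomer can displace the very activity it was meant to assist.

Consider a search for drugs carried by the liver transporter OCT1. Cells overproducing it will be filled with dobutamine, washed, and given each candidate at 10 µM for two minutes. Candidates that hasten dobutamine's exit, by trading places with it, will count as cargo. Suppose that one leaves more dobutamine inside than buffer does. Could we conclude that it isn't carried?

The transporter is the contested surface here, and the candidate is the newcomer. A drug that is carried in well might build up and obstruct dobutamine's departure, so the screen could discard just what it seeks.

The conclusion would be unsafe. Sumatriptan, a true OCT1 substrate, roughly doubles dobutamine retention within two minutes, at a concentration far below that which half-saturates its uptake. The mechanism is unsettled and other pairs may differ, but neither a low dose nor failure to block entry guarantees little effect on exit. Before rejecting a candidate, measure its own uptake directly, comparing OCT1 cells with cells given an empty vector.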